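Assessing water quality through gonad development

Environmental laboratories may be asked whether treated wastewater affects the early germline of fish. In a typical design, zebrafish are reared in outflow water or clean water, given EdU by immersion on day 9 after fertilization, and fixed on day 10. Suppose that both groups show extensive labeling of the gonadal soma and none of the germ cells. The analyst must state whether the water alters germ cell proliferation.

The customary reading accepts the soma as proof that the assay worked and reports no effect. Yet germ cells of this age can divide without acquiring detectable EdU, and a control value of zero leaves no room to detect inhibition.

Measure phospho-histone H3 instead, since the cells make this mark themselves. Stain fixed, permeabilized larvae with mouse antibody against it and rabbit antibody against Vasa. Detect the histone mark with an HRP-conjugated secondary and fluorescent tyramide, holding conditions constant across groups. Image entire gonads and score germ cells with signal across the nucleus, including those lacking obvious mitotic figures. The index is 100 × positive germ cells / total germ cells. Amplification and inclusive scoring can bring healthy day-10 controls to roughly half, so a decrease is measurable. Match stages closely, and do not compare this index with somatic EdU percentages.

The EdU failure is not reported everywhere. Verify it locally by counting germ cells at two-day intervals from day 8 to day 14, allowing about two days for a staining difference to appear in the counts.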